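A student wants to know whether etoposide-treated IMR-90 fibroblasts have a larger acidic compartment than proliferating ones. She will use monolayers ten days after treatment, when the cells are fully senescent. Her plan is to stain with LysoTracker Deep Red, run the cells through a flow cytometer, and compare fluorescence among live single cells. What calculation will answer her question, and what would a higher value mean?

Start with where the light comes from. LysoTracker enters cells and accumulates in acidic compartments, chiefly lysosomes. With loading held constant, a cell containing more of these compartments retains more dye. Senescent cells expand their lysosomes, so they are expected to be brighter.

Next, ask what one measurement contains. A total taken over a spheroid combines many cells and depends on spheroid size. In LNCaP and VCaP spheroids treated for 2 and 4 days respectively, that total falls with dose and usually follows ATP. Here, each event is one living cell, and senescence has already developed. Having fewer cells in the flask reduces the number of available events without subtracting from any event's brightness. The ordinary per-cell comparison therefore applies.

Each event consists of dye fluorescence plus the cell's own background, and the procedure follows from that.

1. Stain senescent and proliferating cultures with the same dye concentration for the same time, so that loading conditions cannot explain a difference.

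2. Keep an unstained sample of each, because senescent cells tend to have more autofluorescence.

3. Harvest both alike, add a spectrally compatible dead-cell stain, and acquire promptly with identical settings.

4. Exclude debris, doublets and dead cells, leaving the scatter gates wide enough for large senescent cells.

5. Subtract each population's unstained median from its stained median to estimate the dye's contribution.

6. Divide the corrected senescent value by the corrected proliferating value. Repeat with independent cultures, and calculate the uncertainty across those cultures.

The resulting ratio describes acidic compartment staining per cell, which is the quantity she wants. She should proceed as planned and read a ratio reproducibly above one as the lysosomal expansion expected in senescence.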